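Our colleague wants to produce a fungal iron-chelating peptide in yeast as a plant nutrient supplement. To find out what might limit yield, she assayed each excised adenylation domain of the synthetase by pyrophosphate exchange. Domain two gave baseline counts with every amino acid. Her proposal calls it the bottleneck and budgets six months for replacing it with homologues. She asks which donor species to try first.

Exchange counts depend on adenylation reversing, so domain two could be silent yet fully functional. Before choosing donors, she should test the forward reaction across her panel. Incubate domain, amino acid, ATP and magnesium with 150 mM hydroxylamine for 16 hours at pH 8, add acidic ferric chloride, and read the cleared supernatant at 540 nm. Colour above enzyme-free and substrate-free controls would undermine her case for replacement. She should confirm carrier loading by intact mass, restricting amino acid and ATP to roughly two equivalents, as extra residues can mask the one-residue shift.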